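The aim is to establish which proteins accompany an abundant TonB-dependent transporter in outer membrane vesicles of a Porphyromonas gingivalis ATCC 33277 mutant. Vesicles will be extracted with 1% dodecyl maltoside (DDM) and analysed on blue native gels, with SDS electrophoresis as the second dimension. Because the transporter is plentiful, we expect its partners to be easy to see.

Aligned spots arise when subunits migrate together as a compact native band and then separate in SDS. Directly loaded vesicle extracts smear instead, obscuring that alignment even for plentiful complexes.

We will therefore dilute the cold extract about tenfold in native sample buffer containing 0.5% DDM and reconcentrate it to its initial volume on a 100 kDa ultrafilter. A single round markedly improves resolution. After repeating the protein measurement and checking the filtrate for the transporter, we will add dye and load. Partners will be assigned from these washed samples.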